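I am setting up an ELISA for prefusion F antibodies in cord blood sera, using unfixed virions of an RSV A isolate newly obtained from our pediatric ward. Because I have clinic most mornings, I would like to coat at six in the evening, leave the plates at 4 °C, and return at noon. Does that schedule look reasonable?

I would coat at noon instead, for one to two hours in PBS at a controlled 20 °C, and continue directly. Refrigeration destabilizes many clinical isolates. Their prefusion F can dwindle while total F looks normal, so you would probably undermeasure those antibodies without noticing.

If evening coating is unavoidable, seal the plates and keep them at 20 °C as briefly as practical, since some loss occurs there too. Do not chill them after blocking.

The evidence is sparse and these coating conditions are unproven, so try your isolate first. Compare both temperatures at 0, 2, 12, 18 and 24 hours, counting cold purification toward exposure. A good 12-hour result cannot vouch for your 18 hours. Read at least triplicate wells with AM22 for prefusion signal P and with palivizumab for total signal T. Subtract background, compute P/(P + T), and divide by the time-zero value.

Use the condition with the highest retention and sufficient T, running both antibodies on all later plates. Your original schedule is acceptable if it stays near baseline.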